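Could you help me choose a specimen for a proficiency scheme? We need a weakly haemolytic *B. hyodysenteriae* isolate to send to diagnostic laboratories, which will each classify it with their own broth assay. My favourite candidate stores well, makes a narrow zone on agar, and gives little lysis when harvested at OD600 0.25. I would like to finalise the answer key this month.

Test a denser culture before writing the key. Some isolates with that profile reach full activity later, so participants harvesting later could be failed for a correct result. Grow independent cultures to OD600 0.25 and 0.55, alongside a strong reference and a known weak strain, and compare supernatant lysis separately at each density. Use your candidate only if it stays clearly below the reference at both. If it catches up, flag it as strong and density dependent, and choose another. The 0.55 value is not a validated cutoff, so extend sampling if activity is increasing.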